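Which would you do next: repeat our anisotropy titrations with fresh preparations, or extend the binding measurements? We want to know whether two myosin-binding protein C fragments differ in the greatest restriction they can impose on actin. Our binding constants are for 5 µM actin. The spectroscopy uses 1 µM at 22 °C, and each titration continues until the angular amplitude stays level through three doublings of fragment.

Two assays at different concentrations always make me check what passes between them, because apparent constants may not survive the trip. For reasons unknown, one such fragment can occupy dilute actin at about half the predicted level while another binds as expected. Comparing effects per molecule therefore takes matched binding measurements for each.

To do harm, however, the predicted occupancy has to enter your result. You want the maximal restriction, and you observe each plateau directly. Rescaling the occupancy axis would leave its height exactly where it is.

Go ahead with the fresh preparations, with no further pelleting. For each fragment, subtract the plateau amplitude from that of bare actin, compare the differences across preparations, and report them as maximal restriction.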